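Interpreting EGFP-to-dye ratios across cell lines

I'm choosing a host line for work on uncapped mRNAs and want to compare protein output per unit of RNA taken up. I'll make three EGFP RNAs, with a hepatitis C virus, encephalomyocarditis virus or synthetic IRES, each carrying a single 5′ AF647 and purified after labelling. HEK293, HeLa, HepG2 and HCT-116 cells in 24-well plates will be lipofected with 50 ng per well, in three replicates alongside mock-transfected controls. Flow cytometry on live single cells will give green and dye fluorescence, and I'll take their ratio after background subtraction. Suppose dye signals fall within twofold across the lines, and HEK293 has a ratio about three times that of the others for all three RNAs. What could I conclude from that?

I first want to know whether dividing by dye really cancels differences in dose. If translation were saturated, a line taking up more RNA would look less productive. But even with completely flat output, a twofold uptake difference could create only a twofold ratio difference, and only if HEK293 took up the least. Saturation also looks unlikely. Fifty nanograms is roughly several hundred thousand molecules offered per cell, and if around a percent reaches the cytosol, that is thousands of messages among a few hundred thousand endogenous ones. I can set that aside.

Next I ask what the dye represents. It reports cell-associated label, including RNA in endosomes, complexes on the surface and retained degradation products. The fraction that is intact and cytosolic need not be equal across lines, and better endosomal escape could plausibly account for the whole threefold advantage. So could some combination of RNA survival, translation and EGFP accumulation. That limits any claim about mechanism, but these steps are all legitimate parts of protein output per RNA taken up, which is what I want from a host. To erase the advantage itself, surface sticking or dye retention would have to inflate the denominator about threefold in all three other lines. That seems less likely, particularly with similar dye signals and the same single label throughout.

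I would conclude that HEK293 yields about three times more EGFP per unit of cell-associated RNA label under these conditions, and I would choose it as the host. Even if it had the lowest dye signal, its absolute output would still be about 1.5 times higher or more. The agreement across three IRESs suggests a general advantage of the line in handling these RNAs, although it does not show that its ribosomes or IRES initiation are three times more efficient.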